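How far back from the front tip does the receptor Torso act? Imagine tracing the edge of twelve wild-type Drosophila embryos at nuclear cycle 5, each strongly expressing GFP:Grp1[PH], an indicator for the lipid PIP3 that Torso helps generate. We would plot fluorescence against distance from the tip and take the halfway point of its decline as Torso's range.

Each trace arises as a sum, W(x) = T(x) + R(x), of Torso's effect and everything else. Your halfway point measures Torso's range only if R is flat. In early Drosophila embryos it isn't, because this strongly expressed indicator concentrates at both poles without maternal Torso. So measure R in identically imaged embryos from torso mutant mothers. If it peaks, add a membrane marker to test for extra membrane, and reduce the PIP3-producing enzyme PI3K to test for real PIP3. Use the raw halfway point only if your mutant trace is flat.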